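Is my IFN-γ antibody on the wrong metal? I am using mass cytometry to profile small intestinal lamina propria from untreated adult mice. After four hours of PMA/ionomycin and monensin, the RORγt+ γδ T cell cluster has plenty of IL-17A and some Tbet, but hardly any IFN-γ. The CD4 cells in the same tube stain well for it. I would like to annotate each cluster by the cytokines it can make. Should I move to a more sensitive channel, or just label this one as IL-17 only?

A cytokine signal begins in the culture well, where the cell makes protein and monensin traps it. Metal tags, like fluorophores, can only report what accumulated there. Your CD4 cells show that detection works, but intestinal RORγt+ γδ T cells make almost no IFN-γ with PMA/ionomycin alone, even when they are capable of it. Keep the channel and give them IL-23 first.

1. Put fresh cells in complete medium at 37°C with mouse IL-23 at a final 40 ng/mL. Leave them for 3 hours with no transport inhibitor.
2. Bring the culture to 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin), and continue for 3.5 hours.
3. Wash with cold PBS, then do your viability, surface and intracellular stains, including RORγt, IFN-γ and IL-17A.
4. Acquire matched aliquots given only monensin, or PMA/ionomycin and monensin without priming.
5. Add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divide by live RORγt+ γδ T cells and multiply by 100. Subtract the monensin-only percentage.

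You may be tempted to borrow IL-12 from a Th1 protocol. It finds single producers about as well as IL-23 does, but it is worse at eliciting cells that make both cytokines. Your annotation would then understate both the total and the overlap with IL-17A. That comparison rests on little data, so measure the difference with an extra aliquot given 20 ng/mL IL-12 on the same timetable.

You should see clear double producers after IL-23 and negligible IFN-γ without priming. If the cluster stays negative despite expressing Tbet, test your IL-23 stock. Bright IL-17A does not prove priming worked, because it can be induced without it. Tbet-deficient cells are a useful negative control if you have them.

In the final annotation, give both subsets and state how you stimulated them.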